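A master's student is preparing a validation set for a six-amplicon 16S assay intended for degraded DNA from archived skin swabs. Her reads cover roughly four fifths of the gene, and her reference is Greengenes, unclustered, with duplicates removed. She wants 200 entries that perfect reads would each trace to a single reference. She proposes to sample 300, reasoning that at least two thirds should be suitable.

**1. What would a quick estimate from coverage get wrong?**

It would promise 200 usable entries when she should expect about 120. The database is packed with close relatives, and any one that matches across her reads makes an entry ambiguous. Six regions leave only around 40% unique, roughly double what V4 achieves. Groups of indistinguishable sequences become much smaller, but most entries still share one.

**2. How can she find her own rate?**

She should run in silico PCR on the entire database, allowing about two mismatches per primer, and retain only sequenced bases, without primers. She then groups entries that agree in all six regions, treating failed amplification as its own state. The rate p is the fraction that amplify and have no companion. Comparing her 300 only with each other would inflate it.

**3. How many should she sample?**

For 99% confidence, she needs the smallest N with Np − 2.33√(Np(1−p)) ≥ 200. That is about 585 at p = 0.39. Since this starting value reflects a single panel and database, a cautious 0.35, requiring about 655, is safer until she has counted.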